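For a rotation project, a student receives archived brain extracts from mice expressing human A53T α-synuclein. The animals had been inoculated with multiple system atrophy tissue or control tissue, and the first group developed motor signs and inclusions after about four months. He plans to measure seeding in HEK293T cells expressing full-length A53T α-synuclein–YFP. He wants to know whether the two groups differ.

Question 1. Check the reporter against both inoculum and host before anything else. Does it suit them?

Answer. Yes. Multiple system atrophy seeds propagate readily on A53T α-synuclein, which is also the protein these mice express. He should proceed with the line he chose.

Question 2. When can a matching reporter miss brain seeds, and does that concern apply here?

Answer. It can happen with E46K fibrils passaged in E46K mice, possibly because the aggregates grow too slowly to keep up with dividing cells. That case calls for a full-length reporter with both E46K and the accelerating mutation A53T. His matching reporter already contains A53T, and his seeds are compatible with it. Adding E46K would block them and create false negatives.

Question 3. How should he make the comparison?

Answer. He should image at about four days and divide total aggregate fluorescence by cell count. He can then compare per-mouse values with those from control-inoculated brains on the same line, using a brain with confirmed inclusions as the routine positive control.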